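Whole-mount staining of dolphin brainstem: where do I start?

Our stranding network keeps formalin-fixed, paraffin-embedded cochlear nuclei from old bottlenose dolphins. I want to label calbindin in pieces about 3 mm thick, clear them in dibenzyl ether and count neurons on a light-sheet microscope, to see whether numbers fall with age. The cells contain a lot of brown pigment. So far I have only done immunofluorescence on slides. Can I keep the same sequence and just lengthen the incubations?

Your images will be the sum of light from bound antibodies and light from the tissue itself, especially lipofuscin in old neurons. Slide protocols often reduce the second with copper sulfate after staining. In thick archival human blocks prepared for solvent clearing, that order suppresses the specific signal, whereas copper before staining largely removes the background and preserves the signal. Assume the same risk for dolphin. Copper may quench the bound dye, or the acidic buffer may harm the labeling, and treating first avoids both.

Use this sequence:

1. Deparaffinize, preclear overnight in 2:1 dichloromethane:tetrahydrofuran (THF), and rehydrate.
2. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in the dark.
3. Wash in PBS twice, for an hour each time.
4. Before any antibody goes in, incubate in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Allow three hours at room temperature, in darkness, at 50 rpm.
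5. Wash the copper out with two one-hour changes of PBS and a third overnight.
6. Retrieve antigen if needed, then permeabilize, block and immunolabel.
7. Wash, dehydrate in THF, delipidate in dichloromethane and clear in dibenzyl ether.

Not every lab gets the same result, so try three matched offcuts before committing the collection. Treat one as above, move the copper to after staining in the second, and omit it from the third. With imaging settings fixed, compare calbindin signal and pigment at both surface and center. You can skip copper if the untreated background is acceptable, and use either order if both work. Should both fail, try a lower dose or another quencher.

The likeliest outcome is that the first offcut shows bright neurons against the least troublesome background. When you see that, run all the animals through steps 1 to 7 as written.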